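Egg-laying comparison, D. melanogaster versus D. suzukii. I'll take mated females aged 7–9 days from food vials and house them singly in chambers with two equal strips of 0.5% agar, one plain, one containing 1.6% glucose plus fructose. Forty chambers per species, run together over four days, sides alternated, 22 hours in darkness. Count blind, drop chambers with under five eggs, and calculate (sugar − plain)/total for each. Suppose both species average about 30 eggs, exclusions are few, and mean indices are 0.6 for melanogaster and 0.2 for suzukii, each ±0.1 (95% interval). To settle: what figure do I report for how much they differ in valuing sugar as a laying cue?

Let's start with what the indices say. Melanogaster puts 80% of its eggs on sugar and suzukii 60%. The index difference is 0.4, and combining the independent intervals gives about ±0.14. Before we call that a difference in valuing sugar, we need to see what cancels between species.

Counting is one candidate, since suzukii buries its eggs and we could miss more of them. But missing the same fraction on both strips leaves the index unchanged. To turn 80% into 60%, we would have to recover eggs from sugar less than half as efficiently as from plain agar, which is implausible in clear gel.

The harder problem is the reference. We give both species the same plain agar, but it needn't mean the same thing to them. Melanogaster favours soft, decaying material, while suzukii cuts into firm fruit, and 0.5% agar is very soft. The index reflects both the attraction of sugar and how readily a female accepts the alternative. A female who finds plain agar acceptable, or samples little before laying, can score low while responding strongly to sugar. Equal egg totals don't settle this, because sugar was available in every chamber.

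How large would that effect need to be? The odds of laying on sugar are 4 and 1.5, so a roughly 2.7-fold difference in selectivity could explain the whole gap. That is quite plausible for species with such different laying habits, and one concentration against a blank cannot separate it from sugar sensitivity or valuation.

So we report that melanogaster's preference index was higher by 0.40 (95% interval about 0.26 to 0.54) for 1.6% sugar versus plain 0.5% agar in darkness. We have no figure yet for valuation, and even its direction could differ. To get one, we would measure no-choice laying on plain and sugared agar, then titrate sugar against a competing cue such as firmness, calibrated in each species, and compare the concentrations at which choice switches.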